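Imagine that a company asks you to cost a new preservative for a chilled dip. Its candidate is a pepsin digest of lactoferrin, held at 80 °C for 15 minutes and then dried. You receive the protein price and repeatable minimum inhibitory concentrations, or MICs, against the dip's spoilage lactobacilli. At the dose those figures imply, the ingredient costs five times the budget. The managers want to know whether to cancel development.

Follow the cost backwards. It depends on the dose, the dose was estimated from the MIC, and the MIC belongs to material that was heated. That routine way of stopping pepsin can make a lactoferrin digest about twenty times less potent than stopping it by raising the pH. A loss that large could account for the entire budget gap, and repeating the same preparation would never reveal it.

Some of you will object that lactoferricin withstands heat. It does, but the company is making a mixture that may hold very little lactoferricin. Bigger fragments, or several peptides acting together, may matter more. Heat might unfold or clump them, although we do not know the mechanism.

So here is what you request. First, prepare lactoferrin at 5% weight per volume, add pepsin at 3% of the protein mass, and incubate at pH 3.0 and 37 °C for four hours. Confirm breakdown by SDS-PAGE.

Second, split the liquid. Heat one portion as usual. Into the other, slowly stir 1 M sodium hydroxide until the meter stays at 8.0. Match their pH and salt, and freeze-dry them whole.

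Third, measure MICs on a starting-protein basis with a common endpoint. Include an enzyme blank with matching salt, and include undigested lactoferrin. If that works equally well, why pay for digestion?

Fourth, divide the heated MIC by the unheated one. Ratios of four or more from independent digests suggest a real penalty, whereas two could be noise.

May you skip all this and divide the cost by twenty? You may not, because that number is thinly supported and may not apply to these bacteria. Take the best preparation into the dip, apply any cooking it would receive, and find the dose that controls spoilage. That is the dose you cost.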